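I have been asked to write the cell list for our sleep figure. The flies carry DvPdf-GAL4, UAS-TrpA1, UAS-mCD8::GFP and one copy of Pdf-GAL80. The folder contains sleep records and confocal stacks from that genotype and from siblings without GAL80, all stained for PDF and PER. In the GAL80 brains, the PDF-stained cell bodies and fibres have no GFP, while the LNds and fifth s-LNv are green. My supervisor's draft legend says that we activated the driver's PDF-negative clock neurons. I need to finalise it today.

The draft takes the driver's pattern and removes the cells where the GAL80 promoter is active. When would that mislead me? It fails when a cell makes too little GAL80 to bind up its GAL4, which is most likely with a strong driver and a single GAL80 copy. With Cry-GAL80, for instance, this very driver stays on in the PDF-positive s-LNvs even though they contain CRY, and it is blocked in the fifth s-LNv and the CRY-positive LNd.

Our flies carry Pdf-GAL80, however, and that does block DvPdf-GAL4 in PDF neurons. The stacks agree, and they come from the same genotype and dosage as the sleep records. The cells were identified by antibody, and GFP is absent from their fibres as well as their cell bodies. Nothing is escaping, so the ordinary subtraction holds and I have no reason to build a stock with more GAL80.

I will keep the legend, list the LNds and fifth s-LNv as the targeted clock neurons, and put the sibling images alongside the sleep traces.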